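# When joint long- and short-read calling loses to short reads alone

When you call germline small variants from adequate short reads plus shallow, noisy long reads, using everything can give you the worse callset. In human whole genomes, Clair3-MP with 30× Illumina and 10× R9.4.1 Nanopore has roughly triple the error (1 − F1) of Clair3 on the Illumina reads alone. At 20× Illumina, it has nearly double. This happens even though the joint model was trained on those coverage mixes. Indels are the persistent weakness: above about 15× Illumina, they remain worse genome-wide even with 30× Nanopore.

## Why it happens

Shallow Nanopore reads probably supply poorly supported candidates and blur clean Illumina evidence with conflicting indel alleles in homopolymers and short tandem repeats. However, the two pipelines also differ in workflow and trained model, so the loss belongs to the joint pipeline as a whole. Another caller might gain from the same reads.

## What to do and how to check

With these callers, 20× to 30× Illumina and only 10× R9.4.1 Nanopore, use Clair3 on Illumina alone. This avoids the whole overall loss.

Results differ between labs, so check the choice in your own pipeline:

1. Take one chromosome of a truth sample excluded from training and sequenced with your chemistry. Downsample it to your depths.
2. Call each platform alone with your best caller for it, then both jointly.
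3. Score SNPs and indels separately, overall and in your regions of interest.
4. Compute the error ratio, (1 − joint F1)/(1 − best single-platform F1). If it is near one, repeat with another subsample.

## How far it reaches

These depths are approximate guides for R9.4.1 reads basecalled with Guppy5. Don't assume that the loss carries over to newer chemistries or basecallers, other joint callers, targeted sequencing or other species.

## When combining is still right

Clair3-MP beats Illumina-only Clair3 overall when Illumina depth is only about 10×, even with just 10× Nanopore. With 20× to 30× Illumina, it cuts overall error by about a sixth to a half once Nanopore depth at least matches Illumina depth. SNP calls improve with 20× to 30× Nanopore, and with 30× of each, both SNPs and indels improve in duplicated regions.

Expect no overall gain at 50× Illumina. Against Illumina-only DeepVariant, expect one only at low depth, such as 10× of each.

## The decision

With adequate Illumina and shallow R9.4.1 Nanopore, start from Illumina alone. Adopt joint calling when your error ratio is below one for the variants and regions you need.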